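How often does "didn't" get written down as "couldn't"? I've been reading about rats with spinal injuries, whose recovery is timed on a turning rod. Many simply don't try. Entering those trials as zero seconds makes the group seem more disabled than it is.

Phosphate transporters get misjudged too. A weak one may not rescue transporter-deficient yeast on phosphate alone, probably because it must feed the whole cell, yet show an advantage once another phosphorus source supports basal growth. Passing either test takes more than having the ability.

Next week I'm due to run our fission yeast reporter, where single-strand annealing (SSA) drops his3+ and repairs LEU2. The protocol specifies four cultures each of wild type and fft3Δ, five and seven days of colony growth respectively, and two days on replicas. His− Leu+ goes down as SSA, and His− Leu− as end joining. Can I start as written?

My test also asks for a performance on top of the event, so it can miss successes. Rebuilding LEU2 is the ability, and growing on the replica is staying on the rod. Mutant colonies can manage the first without the second, which would have me reporting end joining that isn't there. The cause is unknown, so I have no helpful supplement to add, and the extra days don't prevent it.

The scoring rule has to change, since Leu− doesn't mean SSA failed. I'll save the nonselective plates and sequence junctions from 10–20 double negatives per strain before naming their pathway. I'll also collect DNA through 24 hours of induction, for qPCR of cutting and SSA product, to see whether annealing comes late.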